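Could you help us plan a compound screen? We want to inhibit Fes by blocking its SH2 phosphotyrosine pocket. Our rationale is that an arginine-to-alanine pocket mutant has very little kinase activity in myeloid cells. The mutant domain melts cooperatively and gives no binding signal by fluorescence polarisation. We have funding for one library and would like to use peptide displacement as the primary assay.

Hold the library order until you have checked the rationale. A competitor displaces ligand, but your mutation may also alter the SH2 face that activates the catalytic domain. A melting curve would miss that, and you could buy excellent displacers that inhibit nothing.

First, make both SH2 variants with ¹⁵N and collect ligand-free ¹H-¹⁵N HSQC spectra under identical conditions. Using backbone assignments, score each amide as Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Take the nearly stationary peaks as background, and mark anything about two standard deviations higher, plus peaks that disappear.

Next, locate those residues on the active Fes structure. If only the pocket responds, your rationale gains support. If the kinase-facing surface responds too, the mutant cannot justify the screen alone. That would not prove interface damage, since removing a charge also moves peaks. There is too little precedent to predict your substitution's behaviour.

In the ambiguous case, add phosphopeptide to purified wild-type Fes and look for stimulation, or find a substitution that spares the interface and retest it in cells. Start screening once binding itself is implicated.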